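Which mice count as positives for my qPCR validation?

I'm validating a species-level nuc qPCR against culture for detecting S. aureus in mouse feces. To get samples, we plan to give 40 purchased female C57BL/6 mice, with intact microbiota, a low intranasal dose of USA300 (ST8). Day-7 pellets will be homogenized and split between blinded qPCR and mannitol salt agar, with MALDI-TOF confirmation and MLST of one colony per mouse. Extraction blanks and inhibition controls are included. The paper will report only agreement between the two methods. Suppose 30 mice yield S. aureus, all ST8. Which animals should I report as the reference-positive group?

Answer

Start from what the paper will claim, which is that nuc qPCR and culture agree about whether a fecal sample contains S. aureus. The inoculation is your way of obtaining useful samples. Being dosed doesn't make a mouse positive, since a low nasal dose may be cleared or never reach the pellets in detectable numbers.

Purchased mice can arrive carrying their own S. aureus, and typing one colony per animal can't exclude a second strain. Nor does ST8 alone prove that an isolate descends from your inoculum. That would matter if you were reporting USA300 colonization rates. Here, though, a resident strain is a legitimate target for both methods, so its origin changes nobody's classification, and baseline screening or further typing would add nothing to the comparison.

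Mannitol salt agar also grows other mouse staphylococci, including S. xylosus and S. sciuri, which can turn it yellow. Your MALDI-TOF confirmation deals with those lookalikes. The salt may suppress some stressed S. aureus cells, while qPCR can detect DNA from dead ones, so a few culture-negative samples could amplify. Those are discordant results that an agreement study exists to count, and moving them into the positive group would let the test under evaluation define its own reference.

You might also wonder whether the organisms are merely swallowed from the nose and passing through the gut. Either way they are in the pellet, and splitting one homogenate gives both methods the same material. Your blanks and inhibition controls cover the main technical reasons for a misleading qPCR result.

Report all 30 mice with culture-confirmed S. aureus as reference-positive, and the other ten as reference-negative, whatever their qPCR shows. Give positive and negative percent agreement from that table with the usual confidence intervals, which will naturally be wider for the ten negatives. I'm very sure this is the right grouping for your stated purpose, and it needs no additional experiments.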